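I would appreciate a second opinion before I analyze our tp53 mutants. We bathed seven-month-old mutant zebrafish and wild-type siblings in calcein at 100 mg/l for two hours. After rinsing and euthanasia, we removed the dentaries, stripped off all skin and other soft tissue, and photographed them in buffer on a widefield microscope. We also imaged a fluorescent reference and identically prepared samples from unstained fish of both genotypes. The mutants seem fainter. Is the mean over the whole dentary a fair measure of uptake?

Yes, use the whole dentary. The time to worry is when a jaw is imaged through its skin in a fish older than about four weeks. Breeding tubercles in the epidermis have dead caps that stain with calcein, and fish lacking p53 have reduced tubercles, which can make their bone seem poorly mineralized. You removed the skin before imaging, and the tubercles went with it. Ordinary outlining is therefore appropriate.

1. Have a colleague rename the files so that you cannot tell the genotypes. Confirm that exposure, gain and illumination matched and that the bones are not saturated.
2. Check that every dentary shows the same face to the objective. Set aside broken specimens by a rule decided in advance.
3. Trace each bone along its anatomical edge. Avoid selecting it with a brightness threshold, which would discard the faint areas you want to measure.
4. Measure an empty patch of buffer beyond the bone's glow, and compute F = (mean dentary − mean background) / mean reference, using that session's reference.
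5. Subtract the average F of unstained dentaries of the same genotype to account for autofluorescence.
6. Average the left and right sides so that each fish contributes one value.
7. Estimate the difference between genotypes with a confidence interval, allowing for sex, body length and staining batch. Plot the individual fish alongside the estimate.

If the mutants remain fainter, report lower calcein labeling of the dentary. Keep that claim distinct from total mineral content, since a brief bath labels accessible mineralizing surfaces. Should you also want to know whether the bones are thinner or less dense, micro-CT would answer that. For the uptake question, the images you already have are suitable.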